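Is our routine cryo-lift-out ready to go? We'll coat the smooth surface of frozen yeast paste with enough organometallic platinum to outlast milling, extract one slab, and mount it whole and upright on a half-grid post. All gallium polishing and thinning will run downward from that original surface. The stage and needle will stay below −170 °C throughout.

People usually fret about devitrification during the lift, but your temperatures are comfortably low enough.

With any polishing cut, I ask what the beam strikes first. Exposed material probably transfers its roughness into the cut, and then into any later coating. That can cause streaks in serial sections, whose newly sliced tops are bare, and is the reason for capping them before polishing. Results with that remedy are mixed, so check it locally if you ever adopt serial sectioning.

Your slab, though, is never resliced or turned to present a fresh surface. Every pass enters through the platinum already there, so there is no bare entry surface to cap. Go ahead with your single coating.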